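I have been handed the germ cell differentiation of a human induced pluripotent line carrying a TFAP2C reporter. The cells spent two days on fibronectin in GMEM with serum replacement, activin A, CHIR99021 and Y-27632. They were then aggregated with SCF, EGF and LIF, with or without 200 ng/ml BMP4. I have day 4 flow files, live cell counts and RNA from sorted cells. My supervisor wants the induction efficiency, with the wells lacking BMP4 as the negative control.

Before using that control, I should ask whether those cells could already have received their BMP signal. That worry arises when preinduction combines BMP4 with a WNT agonist, as it does for white rhinoceros. Some lines treated that way appear to form germ cell-like cells best with no further BMP4, so the omission wells become a candidate recipe.

Our first medium contained activin A, CHIR99021 and Y-27632. It had the WNT agonist but no BMP4. The aggregate medium is therefore the first source of added BMP, and leaving it out is a sound negative control. I will proceed as requested.

I will select live single cells, place the reporter gate above the aggregates grown without BMP4, and apply that gate unchanged to every file. Efficiency is the number of positive events divided by the number of live single cells. Multiplying this fraction by live cells per aggregate gives yield. I will report both for each replicate, then check the sorted RNA for SOX17, POU5F1 and NANOS3, with low SOX2, to confirm identity.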